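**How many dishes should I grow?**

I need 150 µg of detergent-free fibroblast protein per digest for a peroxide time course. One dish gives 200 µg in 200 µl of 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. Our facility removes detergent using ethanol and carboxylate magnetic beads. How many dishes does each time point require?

Plan on one. This cleanup, SP3, should retain roughly 90% or more at pH 6.0, giving about 180 µg bound. Budgeting for charge repulsion would waste cultures, since denatured protein collects on these beads despite the SDS.

Keep your pH, shear the DNA, and mix in 2 mg of beads in 40 µl. Shake with 400 µl of absolute ethanol for five minutes, separate magnetically, and wash twice with 80% ethanol. Confirm capture by running one supernatant on a gel. Measure final peptides separately, as they may total only half your input.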